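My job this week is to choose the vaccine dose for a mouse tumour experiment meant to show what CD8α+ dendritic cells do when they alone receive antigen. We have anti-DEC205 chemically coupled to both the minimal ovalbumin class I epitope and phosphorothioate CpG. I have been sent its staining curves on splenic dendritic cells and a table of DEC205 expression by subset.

No dose will serve unless delivery really is selective, and receptor expression cannot promise that. Both cargoes can bind dendritic cells independently, even on ice. First I will stain both subsets with subsaturating vaccine and an equally loaded isotype, after 15 minutes with unlabelled antibody (100 µg/ml), free epitope (15 µM) or non-stimulatory phosphorothioate oligonucleotide (5 µM), singly and combined. Signal lost to a cargo competitor implicates that cargo. If the epitope binds, I will ask for a longer peptide or preferably a full-length antigen fusion, then retest, since attached CpG can restore stray binding.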